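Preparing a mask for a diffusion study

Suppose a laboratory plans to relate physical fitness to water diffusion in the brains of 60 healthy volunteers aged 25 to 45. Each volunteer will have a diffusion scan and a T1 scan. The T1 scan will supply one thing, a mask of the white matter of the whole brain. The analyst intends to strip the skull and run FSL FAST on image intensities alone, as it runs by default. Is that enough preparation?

Run FAST without priors, just as the analyst intends. The choice of priors is what could most easily go wrong here, and the default gets it right.

Trouble arises when FAST is initialized with the standard MNI tissue maps. In healthy adults, both gray and white matter then agree less well with manual labels than they do with no priors, and averaging those segmentations into cohort priors passes some of the error along. When gray matter matters, the best course is to segment without priors, average the aligned tissue maps within five- or ten-year age bands, and resegment with those averages active through the final classification.

This laboratory, however, needs only a whole-brain white matter mask, from healthy people well under 70. Custom priors give no clear gain in white matter overlap over the default run, and the plan introduces no MNI maps. The ordinary procedure applies.

1. Extract the brain from each T1 image, and check that no skull remains and no brain has been cut away.
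2. Run `fast -t 1 -n 3 -g -o subject subject_brain`. This requests three tissue classes from a T1 image, with a binary mask for each. FAST corrects for the bias field as it works. Leave out the prior options `-a`, `-A` and `-P`.
3. Take the white matter mask, which for a T1 image is `subject_seg_2`.
4. Overlay it on the anatomy and look for missing tissue or stray voxels.
5. Register the T1 image to the same volunteer's diffusion data, and carry the mask across with nearest-neighbor interpolation.
6. Inspect the alignment, then average the diffusion measure within the mask.

Building templates would add work with no clear return for this purpose. Process all 60 volunteers with plain FAST.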